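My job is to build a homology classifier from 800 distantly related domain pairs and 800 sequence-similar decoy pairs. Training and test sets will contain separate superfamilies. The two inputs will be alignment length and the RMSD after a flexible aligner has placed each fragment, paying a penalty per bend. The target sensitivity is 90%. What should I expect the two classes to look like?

Leakage between relatives is the obvious concern, but splitting by superfamily covers that.

What catches my attention is that the negatives get the same chance to adjust themselves as the positives. Extra freedom in a fit shrinks the error whether or not the pairing is meaningful, so better fits needn't mean better discrimination.

My decoys will contain short fragments resembling their partners', and bending will hide the different ways those fragments are packed. The penalty won't prevent this. I expect pleasingly low RMSDs for homologs, but also low ones for many decoys, and thus extra false positives at 90% sensitivity. I can't say how many.

The input I want is rigid RMSD over the flexible matches. I'll throw away the fragment transformations, centre each domain's original matched Cα coordinates, and fit a single rotation to all N pairs without pruning. Then I'll tune m and the cutoff for s = RMSD − mN on the training set. On the test superfamilies, this version should reject more decoys than the bent version at the same sensitivity.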